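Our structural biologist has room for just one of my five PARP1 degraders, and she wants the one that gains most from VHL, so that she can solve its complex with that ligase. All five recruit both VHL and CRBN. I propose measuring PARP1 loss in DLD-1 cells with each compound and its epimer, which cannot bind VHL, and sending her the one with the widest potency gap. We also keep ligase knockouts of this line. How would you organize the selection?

Ranking by the gap between parent and epimer assumes that each epimer differs only in VHL binding, and that can be badly wrong. AB3067, another two-ligase degrader, depends on VHL for a potency gain of tens of times against BRD4 in HEK293 cells, yet its epimer is the stronger degrader there. Whether PARP1 compounds share this behavior is an open question, but if one does, your best candidate could finish last.

1. Plate matched wild-type, VHL-knockout and CRBN-knockout DLD-1 cells.
2. Dose each unchanged parent from 3 µM down to about 5 pM in threefold steps, tracking PARP1 through 24 hours.
3. For each compound, divide its half-maximal degradation concentration in VHL knockouts by that in wild-type cells. Compare rates too, and use the CRBN knockout to see what VHL achieves alone.
4. Count an epimer gap as supporting evidence only if that pair's curves superimpose in VHL knockouts. Judge each pair separately.
5. If you can, re-express VHL to confirm that the leading shift comes from the ligase and not the clone.

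Send her the parent that loses the most potency when VHL is removed.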